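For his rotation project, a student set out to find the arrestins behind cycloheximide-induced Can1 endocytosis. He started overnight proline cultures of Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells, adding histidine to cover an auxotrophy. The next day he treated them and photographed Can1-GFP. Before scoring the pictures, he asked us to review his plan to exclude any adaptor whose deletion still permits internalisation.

That rule could exclude the true adaptors, because cycloheximide on proline can internalise Can1 independently of Art1 and Bul1/2. Data on this are sparse, so he should check his triple mutant. To assign adaptors, he should regrow the panel with 10 mM ammonium sulfate as its sole nitrogen source. He should complement the auxotrophy genetically and omit histidine, lysine and arginine, which may engage Art1. After three hours in 50 µg/mL cycloheximide, the membrane-to-interior fluorescence ratio should fall relative to untreated cells unless Bul1 and Bul2 are missing.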